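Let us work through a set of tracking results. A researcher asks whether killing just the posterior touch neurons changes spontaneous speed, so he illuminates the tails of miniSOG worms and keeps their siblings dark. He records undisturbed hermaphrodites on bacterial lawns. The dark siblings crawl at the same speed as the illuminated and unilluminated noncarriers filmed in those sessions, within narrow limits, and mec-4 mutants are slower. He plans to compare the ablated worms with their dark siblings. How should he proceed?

He should proceed just as he planned. Recall when this comparison misleads us. Sometimes miniSOG in touch neurons impairs crawling without any light, and an already sluggish control then shrinks or hides the effect of killing the cells. Laboratories have had differing experiences with this, so you settle it for your own strain by setting dark carriers beside matched animals without the transgene.

Here we have that information. His dark carriers keep pace with noncarriers, and he measured crawling itself, in quiet hermaphrodites on food, where a defect should show. The slow mutants tell us the assay could have detected one. Light alone also leaves the noncarriers unchanged. His siblings are therefore sound controls.

So he confirms the cell loss, subtracts mean dark-sibling speed from mean ablated speed, and reports a confidence interval that accounts for plate and day. A clear decrease supports a contribution from the posterior cells. A narrow interval around zero means that losing those cells has little effect on speed under these conditions.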